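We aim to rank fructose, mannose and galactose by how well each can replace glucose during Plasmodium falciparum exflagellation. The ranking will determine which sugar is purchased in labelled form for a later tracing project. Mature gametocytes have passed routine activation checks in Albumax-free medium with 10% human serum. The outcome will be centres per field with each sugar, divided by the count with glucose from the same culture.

Every test wash and activation medium will retain 0.1% human serum. Eliminating serum would destabilise the ratios, because even glucose-supplied cells then exflagellate unpredictably. Retaining 10% would provide enough glucose to make useless sugars look effective. The chosen level contributes roughly 5 µM, compared with about 100 µM for a half-maximal response. As this level is supported in only one strain, ranking will proceed once three independent cultures show no centres without sugar and glucose counts matching a 10% serum control. Otherwise, we will retitrate the serum.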